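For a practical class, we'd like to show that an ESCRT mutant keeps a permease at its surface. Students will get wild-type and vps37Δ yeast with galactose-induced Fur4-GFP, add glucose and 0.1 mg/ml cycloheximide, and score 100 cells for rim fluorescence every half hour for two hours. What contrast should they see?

Your demonstration depends on a round trip continuing while a major cellular activity is switched off. Broad inhibitors can interrupt traffic that they were never meant to touch, and if the return leg stops, a cycling protein simply drains away from where it started.

The vps37Δ rim persists because internalized Fur4 comes back. With your recipe, expect rims to fade in both strains, leading students to conclude that the mutation makes no difference to surface clearance.

Cycloheximide blocks detectable Fur4 recycling even in this mutant, although the reason isn't known. Have the class stop synthesis with a 20-minute glucose chase, then trigger endocytosis with 40 µg/ml uracil and no drug. The mutant should now keep its rim longer than wild type. Give a second pair of cultures cycloheximide in place of uracil: similar fading there will let students argue that the retention comes from recycling rather than slow internalization.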